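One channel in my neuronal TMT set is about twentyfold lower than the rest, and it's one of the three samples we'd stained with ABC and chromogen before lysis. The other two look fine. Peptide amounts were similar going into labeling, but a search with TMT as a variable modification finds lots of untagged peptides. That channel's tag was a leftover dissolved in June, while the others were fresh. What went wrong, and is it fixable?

The June tag has almost certainly hydrolyzed. TMT reagents are NHS esters, which react with traces of water once dissolved and then can no longer label amines. That explains a weak channel with normal peptide input and many untagged peptides. The chromogen is very unlikely to be responsible, since your other two stained samples worked.

It is fixable if you kept some of that sample unpooled. To confirm the cause, run a little alone, searching with TMT variable on lysines and peptide N termini. Check its pH too, because residual acid is the main alternative and would also defeat fresh reagent.

Untouched digest is the easiest starting point, but the failed reaction can also be relabeled because most of its amines remain free. Desalt it on C18 first, especially if it was quenched with hydroxylamine, then dry it and dissolve it in 100 mM HEPES or TEAB at pH 8.5. Add fresh reagent of the same channel in anhydrous acetonitrile, at about four to eight times the peptide mass, and leave it for an hour at room temperature. Confirm labeling above 95%, ideally near 99%, before quenching with about 0.3% hydroxylamine for 15 minutes. Run a small test mix with the other channels before making the final pool.

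If everything is already pooled, don't relabel the mixture, because the new tag would also label free amines from the other samples. Instead, repeat the enrichment from spare lysate and run it with retained material from the others, including at least a couple of shared samples to link the sets. If nothing remains, drop that channel and analyze the rest. Scaling it up twentyfold would mostly amplify noise and isotopic spillover from neighboring channels.

For next time, store leftover tags as dried single-use aliquots with desiccant at −80°C, and let them reach room temperature before opening so that moisture doesn't condense inside.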